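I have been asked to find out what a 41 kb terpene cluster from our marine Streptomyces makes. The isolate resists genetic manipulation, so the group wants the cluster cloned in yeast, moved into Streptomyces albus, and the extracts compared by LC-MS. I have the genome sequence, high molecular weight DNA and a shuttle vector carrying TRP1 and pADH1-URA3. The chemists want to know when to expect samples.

There will be no samples without an intact clone, so the vector deserves most of my thought. I could put two 50 bp hooks between promoter and URA3, but with GC-rich genomic DNA they may capture nothing. That slot takes only about 130 bp. If I used long arms and gave up counter-selection, I would mostly pick empty vector.

However, nothing obliges me to put the homology in that slot. I will build this:

backbone – left arm – ADH1 promoter – cut site – URA3 – right arm – backbone

End joining will restore URA3, making 5-FOA lethal. Recombination at both arms will swap the cassette for the cluster, even though the arms sit back from the cut.

First I will set boundaries that retain the full upstream regions of the outermost genes. Clipping an activator's promoter could give us blank chromatograms from an otherwise perfect clone.

Next I will choose a digest that leaves the cluster whole and amplify about 1 kb at each boundary. Both arms must fall inside that fragment and keep their genomic order and orientation.

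I will remove any stuffer between promoter and URA3 by overlap PCR, leaving a short linker with a PmeI site, provided PmeI cuts neither arms nor backbone. Then I will strip the old cassette from the backbone and join the pieces by overlap assembly.

After linearizing, I will transform spheroplasts with 0.1–0.2 µg vector and 2–4 µg digested genomic DNA, plating without tryptophan on 1 mg/ml 5-FOA. However few colonies grow, I will test both ends and the middle by PCR, then digest the recovered plasmids. If most are empty, I will check that the uncut construct makes yeast sensitive to 5-FOA.

This design has too little history to predict a yield, so I will give the chemists a date once a clone is verified.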